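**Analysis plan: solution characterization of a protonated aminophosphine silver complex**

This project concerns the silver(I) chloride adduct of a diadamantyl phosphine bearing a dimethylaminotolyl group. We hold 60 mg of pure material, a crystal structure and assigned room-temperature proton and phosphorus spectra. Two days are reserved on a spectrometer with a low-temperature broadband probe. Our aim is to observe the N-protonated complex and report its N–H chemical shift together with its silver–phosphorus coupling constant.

**Acid selection.** We will protonate with cold HCl, because the anion largely decides whether silver stays bound. Chloride appears to convert the metal center into a soluble, phosphine-bound dichloroargentate. With triflic acid, AgCl precipitation can instead drive phosphonium formation even near −70 °C. We will also avoid HBF₄, for which the same risk is likely but untested.

**Preparation.** About 10 mg of complex will be dissolved in CD₂Cl₂ for baseline spectra at −70 °C. With the tube in a dry ice bath, we will add one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. A little concentrated aqueous HCl is an acceptable substitute, and rigorous drying is unnecessary.

**Acquisition.** The tube will travel cold to the probe for measurement at −70 °C. Some starting material may remain. A featureless new ³¹P resonance will be reexamined at −60 °C and then −50 °C, where coupling may emerge. Breadth alone will not count as metal loss. We will not exceed −50 °C.

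**Assignment.** Nitrogen protonation will require a ¹H–¹⁵N HSQC correlation, with the proton expected around 10 ppm and the N-methyl signal roughly 1 ppm downfield of baseline. Silver retention will require a proton-decoupled ³¹P doublet, anticipated about 10 ppm upfield with roughly three quarters of the original coupling. The isotope components may overlap. A decoupled singlet and a P–H doublet at 6–7 ppm will indicate loss. Decoupling is essential because both couplings can approach 500 Hz.

**Silver shift.** If hardware permits, we will step the ¹⁰⁹Ag decoupling frequency while observing phosphorus. A downfield change of a few hundred ppm would support the dichloride.

**Reporting limits.** Precedent covers one ligand, so repeat spectra will establish our own stable temperature range. We will describe the zwitterion as a best assignment dependent on computed parameters, and claim neither the simple AgCl cation nor a hydrogen bond to silver.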